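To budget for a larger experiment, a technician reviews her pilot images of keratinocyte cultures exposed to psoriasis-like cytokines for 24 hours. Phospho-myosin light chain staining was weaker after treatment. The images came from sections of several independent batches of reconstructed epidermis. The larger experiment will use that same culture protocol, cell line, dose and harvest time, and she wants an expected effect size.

Brightness above background scales roughly with phosphorylated myosin, so dividing by a control stained alongside cancels the shared staining factor. The remaining ratio reflects that culture's biology. It can reverse between monolayers, even soft-gel ones, and stratified tissue, which makes borrowing across those models unsafe.

Her pilot already used the intended stratified tissue, so ordinary planning applies. She should calculate R = (treated − background) / (control − background) per batch, then use the mean and standard deviation of log R to plan replication, expecting another decrease.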